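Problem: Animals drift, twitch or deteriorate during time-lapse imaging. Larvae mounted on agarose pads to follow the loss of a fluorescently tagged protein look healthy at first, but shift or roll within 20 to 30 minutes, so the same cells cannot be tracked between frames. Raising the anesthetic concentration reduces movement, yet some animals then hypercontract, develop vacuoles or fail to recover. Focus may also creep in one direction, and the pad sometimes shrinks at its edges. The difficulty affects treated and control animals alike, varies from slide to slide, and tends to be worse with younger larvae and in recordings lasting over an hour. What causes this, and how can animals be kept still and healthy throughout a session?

The likeliest cause is a drying pad, which shrinks, shifts the focus, squeezes the animals and concentrates the anesthetic. Incomplete paralysis and light damage can add to it, so work through these in order.

1. Stop evaporation. Use a fresh pad of even thickness, trim it smaller than the coverslip, and seal with VALAP or petroleum jelly. Mount only a few animals with little bacteria, to conserve oxygen.
2. Add friction instead of more drug. Use 5 to 10% agarose with about 1 µl of 0.1 µm polystyrene beads. If twitching persists, pretreat for 10 minutes in about 1 mM levamisole, as high doses cause hypercontraction. Avoid azide, which depletes the ATP needed for degradation.
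3. Let the microscope warm up for an hour, hold the sample near 20°C, and use focus lock if available.
4. Reduce illumination, starting with one small stack every 5 to 10 minutes.

To separate the causes, watch a speck on the pad. If it moves with the worm, the pad or stage is drifting, whereas a worm moving alone needs better restraint. If unilluminated neighbors stay healthier, light is the problem. For auxin experiments, include auxin in the pad.

For persistently rolling larvae, try grooved pads cast on a vinyl record. Beyond two or three hours, use microfluidics with food, or mount fresh animals at each time point.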